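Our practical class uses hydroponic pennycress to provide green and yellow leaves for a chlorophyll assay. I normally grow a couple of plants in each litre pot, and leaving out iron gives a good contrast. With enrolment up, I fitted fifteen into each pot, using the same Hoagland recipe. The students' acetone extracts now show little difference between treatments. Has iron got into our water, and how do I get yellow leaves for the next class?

Readings like these can arise when more plants share the same manganese and zinc. In Arabidopsis, a relative of pennycress, iron starvation activates transporters that also bring in those metals, and their accumulation appears to intensify chlorosis. Crowded plants accumulate less and remain greener, without necessarily containing more iron. Cleaner water would not fix that.

Each plant's allowance is concentration × volume ÷ plant number, so going from two plants to fifteen cut it to roughly an eighth. Return to about 400 ml per plant and meet the demand with more pots. If shelves are tight, try 100 ml each, which is enough for clear symptoms in Arabidopsis. Omit only iron, keeping manganese, zinc and sulphate at their usual levels, and give the controls the same spacing and solution changes.

This explanation rests on limited Arabidopsis evidence, so grow your pennycress at a few densities before term and assay leaves formed during treatment. If the roomy pots also stay green, have leaf manganese, zinc and iron measured before blaming the water.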